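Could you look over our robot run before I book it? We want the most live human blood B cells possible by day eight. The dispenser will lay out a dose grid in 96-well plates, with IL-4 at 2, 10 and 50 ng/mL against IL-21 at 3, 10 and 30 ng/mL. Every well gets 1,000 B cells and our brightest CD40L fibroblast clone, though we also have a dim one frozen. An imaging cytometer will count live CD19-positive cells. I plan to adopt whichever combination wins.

Add wells with no IL-4, because they are your likeliest winners. Alongside IL-21, even 1 ng/mL IL-4 can reduce survival and yield, and bright feeders aggravate the loss. Your whole grid could carry that penalty without revealing it.

1. Fix IL-21 at 10 ng/mL, as its dose should matter little by day eight.
2. Cross IL-4 at 0 or 2 ng/mL with both clones, each at 1,000 or 4,000 feeders per well. Randomise positions and replicate across several donors.
3. Have the imager report absolute live B-cell counts and viability.
4. Code low and high levels as −1 and +1, and fit main effects and interactions. A negative IL-4 × CD40L coefficient means IL-4 costs more on the bright clone.
5. Plot the clones separately with and without IL-4, then confirm the best recipe in fresh donors.

Expect IL-21 alone to suit your purpose. Should you later need IgE, start with plentiful dim feeders. The evidence covers very few feeder lines, so let this run establish how yours rank.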